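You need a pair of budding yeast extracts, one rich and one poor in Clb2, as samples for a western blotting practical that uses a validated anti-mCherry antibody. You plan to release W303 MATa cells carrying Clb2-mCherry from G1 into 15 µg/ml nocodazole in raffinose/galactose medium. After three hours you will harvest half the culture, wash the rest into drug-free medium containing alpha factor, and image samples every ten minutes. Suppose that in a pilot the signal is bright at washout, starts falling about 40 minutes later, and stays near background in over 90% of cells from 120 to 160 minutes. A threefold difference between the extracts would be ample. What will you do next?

Your pilot behaves as the biology predicts. Nocodazole holds cells in mitosis with abundant Clb2, washout lets them rebuild spindles and destroy it, and alpha factor catches them in the following G1. A 40-minute delay is reasonable for recovery in raffinose and galactose, and nothing you describe puts Clb2 under galactose control.

The tag deserves a moment, because the antibody sees protein whether or not it fluoresces. Since mCherry matures slowly, cells escaping G1 could contain new Clb2 while still looking dark, and MATa cells with intact Bar1 do degrade alpha factor. However, washing removes the protease already secreted, and the signal stays low through 160 minutes. Harvesting early in that window leaves little room for hidden resynthesis.

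Repeated imaging can bleach a fluorophore, but fresh samples from the flask don't accumulate exposure. Any mCherry fragments left by degradation or boiling should run well below the intact fusion. Pheromone also changes cell size and shape, which makes total protein a better basis for loading than optical density.

Nor should the stragglers spoil things. If a tenth of the cells kept their full Clb2 content and the rest had little, the difference would approach tenfold. Even if the dark cells retained a fifth of the mitotic level, you would still have about three and a half fold. The harvest itself could narrow the gap if the rich sample sat in warm, drug-free liquid, but prompt pelleting and freezing takes far less time than the delay you saw.

I would go ahead and make the extracts, taking the rich half at three hours in nocodazole and the poor half 130 minutes after washout. Freeze the pellets immediately, lyse both under the same denaturing conditions, and aliquot them. Before the class, run one blot with equal protein loading and compare the full-length bands. I think it very likely that you will clear threefold comfortably.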